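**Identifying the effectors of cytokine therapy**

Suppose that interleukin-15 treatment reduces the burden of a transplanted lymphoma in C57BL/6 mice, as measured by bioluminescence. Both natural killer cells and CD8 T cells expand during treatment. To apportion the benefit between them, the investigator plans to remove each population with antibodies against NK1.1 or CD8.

An injected antibody can act on any cell bearing its antigen, including the graft. If it suppresses the lymphoma, essential effectors may appear unnecessary or even harmful, however complete their depletion.

The experiment therefore starts with staining the tumor for both targets, regardless of its recorded lineage. Apply the depleting clones to the inoculum and to tumor harvested from untreated hosts. Include Fc blocking, isotypes and splenocytes, and analyze live tumor cells separately from host lymphocytes.

A positive tumor requires another design. One option is to delete the antigen from the line, then establish that growth and treatment response are preserved and direct antibody action is gone. Another is to use hosts genetically lacking the population, although their immune responses may develop differently.

For a negative tumor, include treated and untreated groups under each antibody and its isotype. Calculate benefit as untreated minus treated mean log burden, then subtract benefit under depletion from benefit under isotype. Untreated, depleted mice must have burdens well above the detection limit. This arithmetic cannot reliably rescue an experiment in which the antibody kills tumor cells.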